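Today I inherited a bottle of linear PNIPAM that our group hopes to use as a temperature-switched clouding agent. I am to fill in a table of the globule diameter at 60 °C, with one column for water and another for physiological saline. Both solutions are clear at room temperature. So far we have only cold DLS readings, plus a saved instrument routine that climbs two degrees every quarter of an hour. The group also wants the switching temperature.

These chains have no crosslinks, so temperature alone will not define their globule size. Quicker passage through the transition gives smaller globules, and in water the difference persists. The saved routine would give me only the slow-heating size, while also allowing hours of aggregation in saline. I need a fast, timed jump for the table.

1. I will match the polymer concentrations, since stronger solutions make bigger globules.
2. At 25 °C, I will take five readings about 10 seconds apart. I will inspect the volume distribution, where free chains may appear around 10–25 nm.
3. I will heat to 60 °C in one move, at about 10 °C/min or above, and log how fast the sample really warms. This is the step that matters most.
4. After about 30 seconds, I will take five readings. In water I can wait out any drift. In saline I must read at once and note the time, because aggregates can grow to micrometres.
5. I will return to 25 °C, check recovery and run three to five cycles. Saline precipitates may need a long spell in the cold, so I will keep spare aliquots.
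6. For the switching temperature, I will do another run, degree by degree from 30 to 36 °C, followed by 38, 40 and 60 °C. I will start lower if the saline is already cloudy. Its effective rate is each increment divided by the combined ramp, hold and reading time.
7. If the endpoints differ in water, I will run continuous ramps from 0.1 °C/min to our maximum, resetting at 25 °C each time, and fit hot diameter d = a − b·log₁₀(rate). Support for that form is thin, so I must check that it fits my polymer.

Each table entry will carry its rate, medium, weighting and time since heating. I will omit percentage reduction, because free chains assemble into larger objects.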